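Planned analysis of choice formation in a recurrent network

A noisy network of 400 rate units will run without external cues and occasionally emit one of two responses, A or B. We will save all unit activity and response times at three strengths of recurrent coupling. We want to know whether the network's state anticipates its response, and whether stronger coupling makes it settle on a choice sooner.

Response-locked decoding cannot answer these questions alone. A stationary random walk with no drift and two symmetric outcomes shows rising aligned accuracy even when a rare, independent trigger makes its next choice unpredictable. The more slowly it relaxes, the earlier the rise. Whether our network behaves this way or accumulates toward a choice remains to be determined.

1. The primary test will sample long runs at fixed intervals. Each window will contain past activity only and carry the label of the next response. Time until that response will play no part in inclusion or scoring, since using it would condition on the future again.
2. We will train a linear decoder, evaluate it on separate runs, and compare it with a baseline given only the training response frequencies. The response-locked curve will be reported next to it.
3. We will then fit a surrogate to the activity dynamics, let an independent gate release its responses, and align it like the network. Permuting labels is no substitute, because it erases the separation that alignment produces. The surrogate might also reproduce a predictive rise, so agreement will not count as proof against prediction.
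4. At each coupling strength, we will cluster activity into states and estimate a transition matrix at a lag Δt well below the relaxation time. That time is τ = −Δt / ln|λ₂|, where λ₂ is the eigenvalue with the second-largest magnitude. If earlier onsets accompany longer τ, slower forgetting could account for them, and we will not infer earlier commitment from the onsets.

A coupling condition will be called predictive only when its fixed-interval decoder outperforms the baseline. Where the response-locked decoder alone works, we will state that responses can be classified and assign no time of choice formation.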